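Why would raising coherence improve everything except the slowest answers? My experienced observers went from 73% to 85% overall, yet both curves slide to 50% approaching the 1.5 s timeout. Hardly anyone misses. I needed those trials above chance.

Your observers are probably lowering their decision threshold as the timeout approaches. Higher coherence makes evidence build faster, which helps on most trials. But a trial still running near 1.5 s is one where the evidence has stayed ambiguous, and if the threshold has fallen to almost zero by then, the answer is close to a coin flip at either coherence. That also explains why hardly anyone misses. Outright guessing when time feels short would look similar, and in either case more coherence mainly makes late trials rarer.

To get those trials above chance, change the deadline. I'd extend it to about 3 s, or remove it, so that answers around 1.5 s still require real evidence. Allow a session or two of practice, because experienced observers will bring their old pace with them. Deadlines don't lower thresholds this way in every task, so pilot this in two or three people and plot accuracy against RT. If the drop to chance moves later or disappears, you have both the diagnosis and the fix.

If 1.5 s has to stay, make errors cost more than timeouts and tell people to withhold guesses, accepting more misses. Just leaving timeouts unpenalized may not be enough. If what you really need is good accuracy after long viewing, use a fixed stimulus duration followed by a response cue, so that you control which trials are long.

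Keep the late trials in your existing data, as they help constrain a collapsing-bound model.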